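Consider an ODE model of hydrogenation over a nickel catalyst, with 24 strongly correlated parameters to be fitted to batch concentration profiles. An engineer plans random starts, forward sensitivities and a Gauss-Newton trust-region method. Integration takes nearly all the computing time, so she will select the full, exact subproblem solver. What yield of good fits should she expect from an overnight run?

Notice that a precise calculation rests on an imprecise input. Extra precision guarantees only a predicted improvement at least as large, and some of that prediction may be error.

The imprecise input here is the Gauss-Newton matrix, which omits part of the true curvature. Steps that look best on paper may make indifferent progress, leaving fewer good fits by morning than a simpler solver would.

In biochemical models, exact solving can produce fewer successes per gradient evaluation than solving in the gradient–Newton plane, probably for this reason. Reports conflict, and for catalyst kinetics it is only a suspicion, so no yield can be promised. She should first give both solvers the same starting points, count runs ending within two negative log-likelihood units of the overall best, and divide by the gradient evaluations spent. After inspecting both count and ratio, she should give the night to the two-dimensional solver unless the exact one is plainly better.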